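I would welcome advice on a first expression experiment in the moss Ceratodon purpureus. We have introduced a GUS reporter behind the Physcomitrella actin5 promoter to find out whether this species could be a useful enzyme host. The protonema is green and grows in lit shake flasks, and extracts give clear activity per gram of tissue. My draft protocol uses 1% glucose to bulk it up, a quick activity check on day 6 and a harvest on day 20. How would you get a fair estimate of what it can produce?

I would make sugar-free medium your baseline. In light-grown Physcomitrella using this promoter, 1% glucose or sucrose can wipe out most of the recombinant protein over two to three weeks, and glucose does not repay that in growth. If Ceratodon behaves similarly, your protocol could make a good host look useless. The evidence is narrow even in Physcomitrella, so the plan should check whether it carries over.

First, confirm that your moss grows under lights in Knop medium containing microelements and 1 g/L MES at pH 5.5. Seed the experimental flasks at roughly 100 mg dry weight per litre.

Next, set up three groups of at least three flasks. Leave one unsupplemented, give one 10 µM of the auxin 1-naphthaleneacetic acid, and give one your proposed glucose. Add the auxin on day 3, with further flasks dosed on day 5 or 7 to explore timing. These are Physcomitrella starting values and may need adjusting.

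Record biomass, nitrate and extractable GUS activity twice a week, including day 20. Keep every group going even if they agree on day 6, since a loss caused by sugar may emerge only later. Do not pick a winner by its filaments either. In Physcomitrella, auxin and sugar both promote caulonema, although the former boosts product and the latter depresses it.

Then calculate total activity per flask as activity per gram of fresh weight times the fresh weight collected. Rank the groups on this, because auxin may give you richer tissue but less of it.

Finally, set the harvest at the measured maximum. Sample more often if nitrate runs out or the medium browns, as product may be about to fall even if you replenish the nitrate. Report that maximum with its conditions, and adopt glucose only if it beats the best sugar-free harvest.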